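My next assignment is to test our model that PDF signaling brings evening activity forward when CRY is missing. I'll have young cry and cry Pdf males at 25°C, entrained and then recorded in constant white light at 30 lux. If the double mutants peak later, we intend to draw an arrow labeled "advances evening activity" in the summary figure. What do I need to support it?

That arrow needs the direction to survive a change in brightness. I expect a delay at 30 lux, but bright light can give cry Pdf flies an apparent advance, with controls nearly unchanged.

I'll therefore record matched backgrounds together at measured levels of 30, 300 and 1,000 lux. I'll fit individual cosine peaks on day two, while rhythms persist, and compare circular means for groups that cluster. If the delay holds throughout, the arrow gets that range. Otherwise, I'll replace it with the activity difference at each intensity.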